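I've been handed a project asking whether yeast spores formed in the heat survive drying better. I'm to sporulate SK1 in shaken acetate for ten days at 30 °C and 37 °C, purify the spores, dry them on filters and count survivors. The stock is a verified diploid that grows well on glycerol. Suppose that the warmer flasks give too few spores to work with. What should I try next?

Poor sporulation usually raises fears of a respiratory defect, but growth on glycerol answers that.

I would be looking at a failure near the top of a tolerated range, having tried just one way of culturing the cells. That can't distinguish what the organism cannot do from what it cannot do under that procedure. If I blamed temperature alone, I'd retreat to 34 °C or a brief heat pulse. My spores would then have had a milder history, and I could miss a real effect on drying survival.

For SK1, changing the method changes the heat limit. At 37 °C, liquid gives only a few percent sporulation, whereas the plate procedure gives roughly 90%, incomplete asci included. No mechanism has been established.

So my next move is agar, at the same temperature. I'll grow three colonies overnight in 5 mL YPD at 30 °C, resuspend each in 450 µL water, and spread 150 µL per plate of 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Both temperatures will get ten days on plates, so that I don't mistake an effect of culture method for one of heat.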